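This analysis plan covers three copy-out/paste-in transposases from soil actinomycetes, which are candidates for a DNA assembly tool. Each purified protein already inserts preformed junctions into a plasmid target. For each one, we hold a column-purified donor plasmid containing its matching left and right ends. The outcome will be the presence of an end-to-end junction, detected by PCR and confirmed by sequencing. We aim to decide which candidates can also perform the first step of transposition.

The usual approach reuses the integration conditions with intact plasmid, which risks rejecting good candidates because supercoiling can assist integration while suppressing end joining. Our primary analysis will instead use donor linearized by one backbone cut before transposase is added, with both ends and flanks retained. Equal supercoiled donor will serve as a comparator, and a negative result there alone will never disqualify a candidate. Because this preference is not established across transposases, we will report both forms for each protein, without inferring fold differences from endpoint bands.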